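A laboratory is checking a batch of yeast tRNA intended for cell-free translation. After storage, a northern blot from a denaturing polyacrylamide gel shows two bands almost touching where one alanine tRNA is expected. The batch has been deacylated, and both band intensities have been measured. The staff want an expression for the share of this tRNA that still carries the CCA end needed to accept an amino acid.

Gel mobility reflects shape as well as length, and tRNA can retain structure in urea. Losing CCA removes only about 4% of the length, so either band order is possible. Indeed, tailless threonine tRNA from starved Trypanosoma brucei runs above intact tRNA on 8% polyacrylamide with 7 M urea, possibly through altered folding. The yeast order must be tested.

Only intact molecules can ligate to an adapter on a splint requiring complete CCA, so the band that shifts identifies intensity I. If CCA-adding enzyme converts the other band to that form, its intensity is T. With sequencing in agreement, the intact share is I/(I + T), using the untreated lane.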